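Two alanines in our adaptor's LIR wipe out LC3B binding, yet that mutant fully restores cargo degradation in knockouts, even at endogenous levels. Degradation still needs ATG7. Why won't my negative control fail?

My best bet is that your mutant still binds another ATG8, particularly a GABARAP. Losing LC3B binding does not establish loss across the family, and ATG7 is required to lipidate all of them. Residues flanking the mutated core may sustain that contact, or a second or noncanonical LIR could provide it.

Next most likely is indirect recruitment. The adaptor may associate with p62, NBR1 or TAX1BP1, or recruit FIP200 to build the autophagosome around the cargo, making its own LIR dispensable. Alternatively, oligomerization on cargo may turn an affinity too weak to survive washing into effective binding.

Start by comparing wild type and mutant against all six ATG8s, using purified proteins if possible. Unless the LIR lies in a folded domain, include a deletion of the core and its C-terminal flank, roughly −1 through +8 with the aromatic residue as 0. Imaging fluorescent adaptor on ATG8-coated beads without washing helps catch weak interactions. If binding survives, test docking-site mutant ATG8s, then adjust the boundaries or map and mutate the remaining motif. If your alanine mutant binds none, co-IP for FIP200 and the other receptors, and deplete candidate receptors in both rescue lines. A bridging partner should matter more to the mutant.

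Run an early time course too, since an endpoint can hide slower degradation, and confirm that empty-vector knockouts remain defective alongside it.

If the deletion loses binding to all six but keeps normal abundance, localization and cargo binding, test it in the rescue too. For a dependable negative control, use a cargo-binding mutant, with ATG7 loss or 100 nM bafilomycin as the pathway control.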